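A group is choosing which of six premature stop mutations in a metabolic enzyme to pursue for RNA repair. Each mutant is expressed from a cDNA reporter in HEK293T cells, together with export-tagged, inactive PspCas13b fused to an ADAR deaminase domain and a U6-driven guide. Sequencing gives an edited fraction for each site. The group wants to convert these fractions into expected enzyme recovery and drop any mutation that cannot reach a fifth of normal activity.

Begin with what produces an edited read. If repaired transcripts yield normal enzyme, recovery is roughly the edited fraction multiplied by transcript abundance relative to wild type. That fraction depends on how readily the site is edited and how much guide-loaded editor reaches it.

The export tag puts the protein in the cytoplasm, but U6 guides remain largely nuclear. A mutation could therefore miss the cutoff simply because guide is scarce.

It follows that guide export must be fixed before anything is dropped. Join about 400 bp of human U1 promoter, a +1 adenosine, a 30-nucleotide spacer, the direct repeat, the roughly ten native downstream nucleotides and the U1 3′ box. Omit the whole snRNA body, including stem-loop 4 and the Sm site, which causes re-import. The resulting guides are capped and exported.

Editing may rise severalfold, but the evidence is mostly from transfected reporters, so no fixed correction is safe. Remeasure all six sites with matched spacers under both promoters, each with a non-targeting control. Estimate recovery from the U1 values and confirm it by enzyme assay.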